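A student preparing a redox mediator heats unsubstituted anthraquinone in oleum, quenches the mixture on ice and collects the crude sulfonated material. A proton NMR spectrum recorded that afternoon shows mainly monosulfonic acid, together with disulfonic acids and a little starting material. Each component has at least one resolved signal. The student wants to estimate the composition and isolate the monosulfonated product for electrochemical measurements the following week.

Before planning a separation, ask whether the crude will keep its composition. Sulfonation is reversible, and a hydroxyl-rich ring can shed sulfonic acid groups once excess sulfur trioxide is gone. Di- and trisulfonated emodin, for example, both give way to a single monosulfonic acid within about three hours when the acidic crude is stirred in acetonitrile/hexane at room temperature. With that substrate, purification should wait until the change is complete.

Here, however, the anthraquinone is unsubstituted. It has no activating hydroxyl groups, and its carbonyls withdraw electron density from the rings. Sulfonic acids of such arenes generally need hot aqueous acid to desulfonate, so standing at room temperature will not improve this mixture. The afternoon spectrum can be taken at face value.

Divide each resolved integral I by its proton count n, and calculate the mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). Then separate as usual. Dissolve the acids in hot water, filter off unreacted anthraquinone, neutralize, and crystallize the less soluble sodium monosulfonate. Check its purity by NMR before use.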